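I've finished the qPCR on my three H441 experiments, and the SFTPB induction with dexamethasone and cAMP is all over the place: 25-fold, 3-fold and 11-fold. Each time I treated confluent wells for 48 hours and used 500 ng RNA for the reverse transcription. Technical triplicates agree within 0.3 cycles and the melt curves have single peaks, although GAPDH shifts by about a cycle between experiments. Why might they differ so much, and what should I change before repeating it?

My best bet is that the untreated baseline is moving. Basal SFTPB in H441 cells is low and sensitive to cell state, and the entire gap between 3-fold and 25-fold is only three cycles. Compare raw Cts and delta Cts separately for control and treated wells. If the treated values agree and the controls wander, your induction is more consistent than the ratios suggest. If the treated values wander, suspect the cells' responsiveness or the reagents.

To steady the cells, use one frozen bank, a narrow passage range and one serum lot. Seed a counted number and treat on a fixed day, because newly confluent wells differ from those that have been confluent for several days. Serum contains glucocorticoids, so switch all wells to charcoal-stripped serum 24 hours before treatment.

Of the reagents, the cAMP component is the likelier to have deteriorated. Make single-use aliquots and prepare one treatment mix per experiment. Reasonable conditions are 50 to 100 nM dexamethasone with 0.1 mM each of 8-bromo-cAMP and IBMX, renewed at 24 hours, alongside matched vehicle.

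A GAPDH shift between experiments cancels out if control and treated samples move together. A one-cycle shift within a pair gives a twofold error, which still cannot explain your eightfold spread alone. Before growing more cells, reverse transcribe all your existing RNAs together and run them on one plate, with no-RT controls and two more references, such as TBP and RPLP0. Your tight triplicates only vouch for the PCR step. If the spread disappears, it came from reverse transcription or normalisation, and if it persists with intact RNA, it arose in culture.

For the repeat, use three wells per condition, do the statistics on delta Cts paired by experiment, and plot each pair. All three runs already show induction, with a geometric mean of about ninefold, so if some spread remains, add a couple of independent experiments and report it.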